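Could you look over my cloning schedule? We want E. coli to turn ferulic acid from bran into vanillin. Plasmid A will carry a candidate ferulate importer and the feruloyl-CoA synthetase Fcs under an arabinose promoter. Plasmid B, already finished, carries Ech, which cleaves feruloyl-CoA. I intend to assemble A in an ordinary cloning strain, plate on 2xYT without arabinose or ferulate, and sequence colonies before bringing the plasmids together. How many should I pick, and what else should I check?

Before picking any, add ech to plasmid A. The bigger plasmid could well be easier to get.

As drawn, A brings in an acid and attaches it to CoA in a strain with no evident way to get that CoA back. Omitting arabinose and ferulate does not guarantee that the module is idle, since promoters leak and yeast extract may contain acids that Fcs accepts. Cells hold so little CoA that a slow, one-way drain could stop correct transformants from forming colonies. Plasmid B cannot help while it sits in another tube.

I would proceed in this order.

1. List every construct, including temporary ones, and mark those that have importer and Fcs without Ech. Treat the medium as a possible source of substrate.
2. Use Ech as the consumer. It needs only water and yields vanillin plus acetyl-CoA, which the host readily turns over. Modest activity should be enough for trace amounts of thioester.
3. Insert ech into A before or during the reaction that joins the other two genes. You can leave the copy on B.
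4. Sequence your usual handful of colonies. There is no established success rate from which to calculate a number. If you also try the original design and it keeps failing, drop it. Defined medium or tighter repression might help, but neither is a proven fix.
5. Verify both activities, because a broken importer or synthetase would also spare the cells. Assay feruloyl-CoA formation in extracts, allowing for its removal by Ech. Compare growth with an importer-free control at several ferulate concentrations, with and without arabinose. Extra sensitivity points to uptake, and extra sensitivity without arabinose points to leak.

This advice extends qualitative experience with benzoate, where CoA depletion is itself inferred. It is untested for ferulate, and matters less if your medium contains nothing Fcs can activate. Plating the original assembly on both defined medium and 2xYT would help you find out.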